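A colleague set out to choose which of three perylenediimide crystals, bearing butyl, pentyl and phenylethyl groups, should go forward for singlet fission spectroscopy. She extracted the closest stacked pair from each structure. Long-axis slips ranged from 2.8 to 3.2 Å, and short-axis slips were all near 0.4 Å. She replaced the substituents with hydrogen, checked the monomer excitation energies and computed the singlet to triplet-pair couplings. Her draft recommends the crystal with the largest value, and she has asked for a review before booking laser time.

Most people would first repeat the calculation with methyl caps and accept the ranking if little changed. That check would miss the main risk. At these slips, hydrogens farther along the chain can lie close to the carbons carrying the neighbour's active orbitals. Hydrogen and methyl caps both delete those contacts, so they can agree while being wrong by up to about twofold. Monomer energies barely respond either. Since the coupling can rise or fall, no common scale factor will rescue the ranking.

The work should be revised as follows.

1. Restore the complete substituents and look for atoms near the partner's π core.
2. Keep each chain through its contacting atoms, with ethyl as the minimum. Orient the cap to reproduce the crystal contacts, and preserve the slips and spacing. This is the most important change.
3. Calculate the monomer ground, excited singlet, triplet, cation and anion states, starting with CASSCF(8,8).
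4. Mix both charge-transfer configurations into the singlet excitations and separately into the triplet pair, since leaving them out typically makes the coupling about ten times too small. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial and final states. Do this for both excitons, as the dark one may dominate.
5. For every packing with contacts, compare the capped and fully substituted couplings at one affordable level. Lengthen the cap if they differ, then reuse the validated model.
6. Recommend a crystal only if its lead clearly exceeds the remaining truncation error. For rates, compare V² exp(−ΔE/2kT), with ΔE the triplet-pair energy minus the singlet energy, including dynamic correlation.

She should not skip the fifth step, because ethyl has had little testing against real substituents and the contact explanation is inferred from geometry. Her hydrogen-capped excitation energies can stay in the draft.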